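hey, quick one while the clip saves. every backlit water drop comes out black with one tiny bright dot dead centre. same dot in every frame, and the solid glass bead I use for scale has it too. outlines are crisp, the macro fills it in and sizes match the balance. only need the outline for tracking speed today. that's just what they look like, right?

Yes, that's exactly how backlit drops should look. A drop acts as a strong little lens, bending most of the light away from the camera, so it appears black. Light through the middle meets both surfaces almost square on and carries straight through, giving you the bright dot. Your solid glass bead does the same thing for the same reason.

With crisp outlines and sizes that match the balance, you're fine to carry on. Let the macro keep filling the dot and track the centroid of the filled shape, which is less affected by wobble than the leading edge. When you convert to speed, use the capture frame rate, since the saved clip may list a slower playback rate.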